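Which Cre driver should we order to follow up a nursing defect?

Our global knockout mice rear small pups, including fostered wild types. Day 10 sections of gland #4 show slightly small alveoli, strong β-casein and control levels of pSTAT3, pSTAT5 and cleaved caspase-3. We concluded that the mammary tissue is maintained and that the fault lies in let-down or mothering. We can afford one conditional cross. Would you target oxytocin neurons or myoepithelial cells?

All your evidence that the tissue is maintained comes from gland #4. A knockout dam can have normal markers there while her thoracic #3 glands involute, and casein staining doesn't measure what the litter receives. You could spend a year breeding for the wrong cell type.

Before ordering, set up more knockout and control dams. Record suckling and pup losses, photograph the five pairs at day 10, and harvest #3 and #4 as separate samples from each mother, however shrunken. Weigh them, count alveoli and nuclei, and repeat your whole panel on both. Compare genotypes by position, with the mother as the replicate.

If #3 has lost alveoli and pSTAT5 while gaining pSTAT3 and cleaved caspase-3, an alveolar epithelial driver becomes a serious option. Check first whether those teats were abandoned and whether #3 develops normally in virgin and late-pregnant females, since regression alone won't identify the responsible cell.

This pattern is thinly documented and may not apply to your knockout. If both positions are normal, assess ejection and maternal behavior to choose between your two drivers.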